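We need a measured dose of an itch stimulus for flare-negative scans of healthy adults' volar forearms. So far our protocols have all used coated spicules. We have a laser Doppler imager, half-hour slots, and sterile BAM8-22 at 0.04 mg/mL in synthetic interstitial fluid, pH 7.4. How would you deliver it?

Measuring the dose points to a syringe, and a switch of route can expose cells that were previously out of reach. That matters if the agent then excites them. Cowhage is nearly flare-free on spicules yet flares widely when injected, probably by stimulating deeper mechano-insensitive C-fibres.

Your agent, however, is BAM8-22. At this concentration and in this skin, it leaves those fibres essentially silent even when injected, and like β-alanine it gives itch without widespread flare by either route.

So give an ordinary 50 µL intracutaneous injection of the solution as it is, with the usual vehicle site. Scan at baseline, 1.5 and 3.5 minutes, and count a small patch of local redness as normal.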